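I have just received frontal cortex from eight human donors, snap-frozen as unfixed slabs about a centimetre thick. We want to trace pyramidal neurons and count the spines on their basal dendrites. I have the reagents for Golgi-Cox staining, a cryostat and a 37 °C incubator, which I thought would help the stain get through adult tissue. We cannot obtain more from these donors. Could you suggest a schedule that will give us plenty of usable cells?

Leave the incubator out of it, and stain in ice water for 30 days. Heat speeds diffusion, but it also speeds the self-digestion that begins when unfixed brain thaws. Even on the bench you might see only a quarter or so of the neurons obtainable in the cold, and at 37 °C you could lose nearly all the spines.

Start with a pilot. Cold staining does work in frontal cortex, but the size of the gain there is unmeasured, and the modest evidence is mostly cerebellar. Run neighbouring pieces from one donor on ice and at room temperature, and compare them at equal depth.

**Beforehand,** mix mercuric chloride, potassium dichromate and potassium chromate at 1% each in a fume hood, and cool the mixture on ice. Stay with this recipe, since cold silver nitrate versions mostly show blood vessels.

**On day 0,** thaw each slab just until a blade will pass, slice it to 3 mm and drop it straight into the cold stain. Close the jar, set it in ice water and shut out the light. Arrange for someone to add ice at weekends, because staying cold matters more than anything else here. If that is impossible, use a 4 °C refrigerator.

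**On days 1, 8, 15, 22 and 28,** swap in new, prechilled solution.

**On day 30,** move the tissue to 30% sucrose, and cryosection it three days later. Do not finish early because cell bodies look plentiful, as spines and branches take longer to fill.

**Before tracing,** assess 100 µm sections from a spare piece for somata per field, spines per 100 µm and Sholl intersections. Use the last two to judge completeness, and take care not to trace vessels.

Expect some distant dendritic tips to remain unstained. That is a good trade for counting proximal basal spines, and your warmer pilot piece will indicate how much reach you are giving up.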